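The drug CK-666 is meant to stop cells from branching their actin, revealing what branching does. In medium containing serum, however, many branches persist, possibly because serum inactivates the drug or stimulates its target. Branching then seems less important than it is.

Induced degradation is similarly meant to rid yeast of securin, which both primes and inhibits the enzyme that parts chromosomes. Some escapes, probably enough for priming alone, and chromosomes can part early, although deleting the gene makes them late. Each method seems to leave a working remnant whose effects get attributed to absence.

**Exercise**

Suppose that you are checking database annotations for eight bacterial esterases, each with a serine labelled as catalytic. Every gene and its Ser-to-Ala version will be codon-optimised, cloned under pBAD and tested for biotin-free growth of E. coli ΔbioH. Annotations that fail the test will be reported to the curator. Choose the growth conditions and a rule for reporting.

**Solution**

The test presumes that altering one residue amounts to removing the enzyme, but a damaged catalyst may work slowly, and quantity can make up for speed. Here the substitution stands where the drug or degradation stood, and weak ester cleavage is the remnant. Adding 0.02% arabinose boosts expression some 50-fold, against a requirement of only a few hundred biotin molecules per cell. A true nucleophile mutant could therefore complement, and a correct annotation would be reported as wrong.

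Compare each pair on M9 with 0.2% glycerol and no arabinose, including 0.1 U/mL avidin to capture stray biotin. Require good growth from the wild type and none from empty vector. Where a wild type fails, raise arabinose from zero to the minimum that suffices. Run induced plates alongside, and let the annotation stand if the mutant grows only on those, or on neither. Query it when the mutant matches its wild type at the lowest workable expression.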